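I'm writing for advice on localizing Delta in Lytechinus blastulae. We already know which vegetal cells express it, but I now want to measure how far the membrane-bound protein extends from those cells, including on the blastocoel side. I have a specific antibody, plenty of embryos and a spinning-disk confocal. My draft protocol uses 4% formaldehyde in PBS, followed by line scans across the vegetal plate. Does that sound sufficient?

Formaldehyde in PBS is the standard choice, but it can erase structures that set a ligand's range while leaving the source cells nicely stained. In urchin ectoderm it loses the basal cytonemes bearing most of the Ephrin, and seawater formaldehyde and methanol do no better. That is a qualitative finding for a single ligand and species, so treat Delta as an open question.

First, try the cytoskeleton-stabilizing buffer PEM. A reasonable initial mix is 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8, with 4% formaldehyde added fresh. Aspirate the seawater, flood the embryos with at least 20 volumes, and allow 20 minutes at room temperature before washing gently in PBS.

Next, use phalloidin to compare these with routinely fixed siblings, and adopt whichever preparation retains long projections without collapsing the blastocoel.

Then block, co-stain for Delta and actin, and extend your scans at least 15 µm past the basal surface. Confirm any projections in live embryos with membrane GFP. Delta on such threads would show its reach, though not that it needs them to signal.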